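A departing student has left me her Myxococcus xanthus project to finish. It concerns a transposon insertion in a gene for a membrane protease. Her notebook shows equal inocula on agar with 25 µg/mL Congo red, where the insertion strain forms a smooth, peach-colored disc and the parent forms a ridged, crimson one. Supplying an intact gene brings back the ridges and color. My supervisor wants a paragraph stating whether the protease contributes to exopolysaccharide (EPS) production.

Before writing, I have to account for the fact that these cells spent days growing on a toxic dye. A membrane protease mutant could have a faulty envelope, and then a dose the parent tolerates might suppress it. Fewer cells would give a paler disc even with normal EPS. Equal inocula don't guarantee equal growth, and the intact gene would bring back dye tolerance too. The evidence for this effect is narrow, so I can't assume it applies here. I can test it, though.

I'll begin with four strains: parent, insertion, complemented and an established EPS-deficient control. Each gets spotted with and without Congo red, and after five days at 33°C I'll note thickness and color as separate observations.

The viable counts will carry more weight, since a crowded spot can look healthy after losing most of its cells. I need three replicate tenfold dilution series per strain on 1.5% agar, with and without dye. Plating efficiency equals CFU/mL with dye divided by CFU/mL without, where CFU means colony-forming units. Fold sensitivity equals parental efficiency divided by mutant efficiency.

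Just as necessary is a view of EPS that doesn't rely on Congo red. I'll pour 0.5% agar with calcofluor white at 50 µg/mL, and another batch with trypan blue at 20 µg/mL. I'll trust these only if the strains grow alike and the negative control barely stains, and I'll cut the dose if growth suffers.

If the counts reveal sensitivity, I'll probe the barrier with vancomycin and rifampin, using ampicillin as the small-molecule comparison. Extra susceptibility to just the first two would point to a leaky outer membrane.

My paragraph will say "reduced EPS" if several stains are weaker at comparable growth. It will say "Congo red sensitivity with no detectable EPS defect" if survival falls and the other stains hold up, with a note that plates can miss subtle differences. I may find both defects. For now, all I can describe is a smooth, pale disc of unknown cause.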